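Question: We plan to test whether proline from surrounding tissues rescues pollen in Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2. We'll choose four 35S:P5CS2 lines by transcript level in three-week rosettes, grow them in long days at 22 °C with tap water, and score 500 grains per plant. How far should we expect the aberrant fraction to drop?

Best answer: You're choosing lines at one age and relying on them at another. Whenever a manipulation can fade between the check and the readout, the treated group may become a second control group, and the two will agree whether or not the hypothesis is true.

Your construct can fade like this. Expression and proline may be high before flowering and then sink to about the untransformed mutant's level, apparently through silencing. Expect roughly 45% aberrant pollen in that case, just as in the mutant. You would conclude that the neighbouring tissues can't supply proline, when they had no extra to give. Throwing out the silent lines could cost you all four.

Although one normally protects pollen from stress, mild salt can restore floral proline in these plants without evidently worsening the defects. Nobody knows how, and the evidence comes from one group, so confirm it in your lines. The pollen may well remain unrescued, but that result would now mean something.

Water with 100 mM NaCl (5.84 g per liter) twice a week, from the onset of flowering to the end. Grow wild type, untransformed mutant and transgenics with and without salt. Score flowers that developed during treatment, and lower the dose if wild-type pollen suffers. Before interpreting the counts, assay at least three inflorescence samples per group: proline in salted transgenics should clearly exceed that in salted mutants and approach unstressed wild type.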